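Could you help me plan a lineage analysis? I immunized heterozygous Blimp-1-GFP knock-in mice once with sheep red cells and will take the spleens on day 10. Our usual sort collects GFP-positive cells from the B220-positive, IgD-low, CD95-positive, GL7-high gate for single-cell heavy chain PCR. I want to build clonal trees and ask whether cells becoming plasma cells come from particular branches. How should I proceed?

Change the sort before building any trees. Germinal center cells appear to lose GL7 as Blimp-1 rises, so your gate would omit mutated cells further along in differentiation, and their branches could look unproductive.

Gate B220-positive, IgD-low, CD95-positive cells, then plot GL7 against GFP. Collect GL7-positive reporter cells, dim or bright, plus bright cells with little or no GL7. Reject GL7-negative dim cells, which are mostly germline. Evidence for that rejection is thin, so sequence a few. Then build your trees, adding GFP-negative germinal center cells for context.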